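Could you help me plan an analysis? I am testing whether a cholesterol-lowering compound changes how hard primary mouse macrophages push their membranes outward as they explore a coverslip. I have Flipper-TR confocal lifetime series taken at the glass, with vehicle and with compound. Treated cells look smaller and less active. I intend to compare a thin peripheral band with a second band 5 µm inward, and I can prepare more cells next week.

Those two bands could report strong pushing in a macrophage that is not pushing at all. The outer one includes free membrane rising from the coverslip, whose lifetime is about 0.25 ns longer than that of adhered membrane. This gives a 1–2 µm rim regardless of actin activity. Meanwhile, the inner band sits partway down the real protrusion gradient, which runs for about 10 µm.

Make arrested controls next week's priority.

1. Split both the vehicle and compound groups. Leave half active, and give half 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Check that their edges stop. Use identical micropatterns if possible, since your compound changes cell size and the subtraction has been demonstrated on patterns.
2. Film the bottom plane and add an image about 3 µm higher. Segment the upper plasma membrane and measure the top-bottom gap in each group, because macrophages may have their own value.
3. Separate extending, still and withdrawing sectors at ±0.2 µm/min.
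4. Average lifetime in distance bins reaching at least 10 µm inward where size permits. Read the rim width from where the arrested curves become flat.
5. Within each group, calculate Δτ(d) = τ_active(d) − τ_arrested(d).
6. Compare slopes and absolute lifetimes past the rim, class by class. For your existing movies, which lack matched controls, start fits 2 µm inside the outline.

Pushing should produce an extended, approximately linear decline, whereas withdrawing sectors should give a rim followed by a low, flat trace. Slow macrophages may have weak gradients. Confirm that arrest removes the slope but keeps the rim and top-bottom gap, and that Arp2/3 inhibition with 85 µM CK-666 reduces both lifetime and slope.

Finally, changing cholesterol can itself shift Flipper-TR lifetime. You will need a calibration under each treatment before expressing any difference as tension.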